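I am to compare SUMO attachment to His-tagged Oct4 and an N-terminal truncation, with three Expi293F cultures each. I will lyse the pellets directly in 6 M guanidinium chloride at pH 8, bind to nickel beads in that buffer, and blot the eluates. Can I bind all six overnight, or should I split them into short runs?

Leaving extracts until morning makes me think about what continues inside them. Cattle neutrophils, for instance, go on dying in refrigerated blood, so delay distorts their measured activity. In a native pull-down, truncated Oct4 can be selectively digested despite cold and a protease cocktail, probably by the proteasome. I would then underestimate it unless I added MG-132.

But digestion requires folded enzymes. Guanidinium at 6 M unfolds the proteasome and the cell's other proteases from the moment of lysis, and it stays throughout binding. There is no need for extra inhibitor or short runs. I will bind all six together overnight, wash under denaturing conditions, and compare modified with unmodified Oct4 in each lane.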